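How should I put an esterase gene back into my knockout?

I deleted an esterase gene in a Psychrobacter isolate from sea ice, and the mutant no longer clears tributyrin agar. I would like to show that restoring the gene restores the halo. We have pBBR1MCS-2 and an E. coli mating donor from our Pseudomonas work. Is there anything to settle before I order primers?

Settle the vector first. Despite its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter, so even a perfect mating may give no transconjugants. Unless a vector already works in your isolate, start with a native-replicon shuttle such as pPS-BR. Alternatively, add a Psychrobacter plasmid's replication gene, promoter and origin to your backbone.

Laboratories report mixed results, and plain pBBR1MCS-2 supports complementation in at least one strain, so check yours. Mate the empty vector into your knockout, recover intact plasmid, and measure retention without selection over your assay's duration. Then clone the esterase gene.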